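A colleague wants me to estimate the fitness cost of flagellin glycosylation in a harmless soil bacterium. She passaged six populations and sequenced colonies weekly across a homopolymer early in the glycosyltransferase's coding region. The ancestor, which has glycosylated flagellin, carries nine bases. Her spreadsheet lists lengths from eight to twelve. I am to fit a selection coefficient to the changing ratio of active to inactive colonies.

Ordinarily I would pool nine and twelve as active because both are in frame, but twelve adds an amino acid that might disable the enzyme. I could be counting loss of function as retention and distorting the cost. With only one enzyme as precedent, I cannot presume twelve is dead either. I will score nine ON, frameshifts OFF and twelve unresolved, and provisionally fit both assignments. Mass spectrometry of flagellin from several independent twelve-base clones, resequenced and run beside ancestral and frameshifted controls, should decide which fit to keep.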